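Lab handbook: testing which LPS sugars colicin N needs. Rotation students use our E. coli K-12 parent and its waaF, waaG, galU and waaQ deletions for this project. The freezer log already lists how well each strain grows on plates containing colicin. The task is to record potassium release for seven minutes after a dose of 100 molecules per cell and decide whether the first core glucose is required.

These traces arise when colicin binds LPS, reaches the inner membrane and opens pores that release potassium. A cell has about a million LPS molecules, so even a small fraction carrying the receptor could support a strong signal.

1. Classify the genes, because losing a supplier need not remove the sugar. The backbone transferases are waaF and waaG, waaQ adds a branch, and galU supplies UDP-glucose.
2. Choose transferase deletions at or before the glucose as negative controls. ΔwaaF is safest because it resists in both growth and efflux, and ΔwaaG suits short runs. Expect nearly normal efflux from ΔgalU and an intermediate response from ΔwaaQ.
3. Pilot every strain at the working dose and duration, because growth misranks them in both directions. ΔgalU and ΔwaaG both look partly sensitive by growth, yet lie at opposite extremes by efflux.
4. Calculate moles of colicin as molecules per cell times cell number, divided by Avogadro's number. Five billion cells need 0.83 pmol.
5. Suspend about five billion washed, mid-log cells in 6 ml at 37°C. Avoid high salt, since 300 mM NaCl prevents LPS binding in vitro.
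6. Allow about five minutes for potassium reaccumulation. Add colicin one minute after the baseline stabilises, and record every five seconds to capture the initial slope.
7. Zero traces at addition, subtract untreated drift, and divide each mutant's initial slope by the parent's. Use at least three independent runs, and call a strain a non-responder only if it matches its untreated control.
8. If a supposedly receptor-free strain responds, compare it with the matching transferase deletion and examine its LPS, because residual receptor remains a hypothesis until measured.

These expectations cover one colicin at one low dose, and the disagreement between assays is partly unexplained. Treated ΔwaaG can stall in growth for hours despite a flat trace.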